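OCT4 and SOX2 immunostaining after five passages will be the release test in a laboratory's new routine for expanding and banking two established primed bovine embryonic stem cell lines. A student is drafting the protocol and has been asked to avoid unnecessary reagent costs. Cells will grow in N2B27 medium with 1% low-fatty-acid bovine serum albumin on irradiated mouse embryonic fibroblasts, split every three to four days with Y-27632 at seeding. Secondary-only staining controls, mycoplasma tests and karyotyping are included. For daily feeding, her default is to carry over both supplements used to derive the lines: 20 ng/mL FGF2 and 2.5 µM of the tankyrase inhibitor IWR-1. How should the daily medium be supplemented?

The cost question is whether either supplement is redundant once the lines are established. If both are needed, cultures receiving both should remain OCT4- and SOX2-positive. If one is redundant, they would look the same, so successful derivation does not prove a continuing need. The choice therefore depends on whether anything else in the culture would do each supplement's job.

IWR-1 stabilises AXIN and restrains canonical WNT signalling, which tends to drive differentiation in primed pluripotent cells. That pressure is expected to persist after derivation, because both stem cells and feeders can produce WNT ligands. N2B27 and albumin provide no equivalent inhibitor, and Y-27632 acts on ROCK to aid survival at seeding. Omitting IWR-1 would leave its function uncovered.

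FGF2 is the more plausible saving, since fibroblast feeders supply some growth factors. However, their contribution varies with batch, density and age, and FGF2 loses activity quickly at incubator temperature. Feeders might suffice, but nothing stated shows that they do for these lines. Establishing this would require parallel cultures of both lines over several passages, while a failed bank would cost weeks of work. By comparison, 500 mL of medium uses only 10 µg of FGF2 and about 0.5 mg of IWR-1.

The remaining concern is that keeping both could let a poor culture pass the release test. OCT4 and SOX2 staining does not demonstrate full developmental potential, but the task is to expand established lines with their original supplements. Five passages span 15 to 20 days, long enough for turnover and division to remove protein inherited from the starting cells, so positive staining should reflect continued expression. Secondary-antibody background, mycoplasma and gross chromosomal changes are already checked. None of these concerns calls for altering the draft.

The daily medium should contain both 20 ng/mL FGF2 and 2.5 µM IWR-1, as planned.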